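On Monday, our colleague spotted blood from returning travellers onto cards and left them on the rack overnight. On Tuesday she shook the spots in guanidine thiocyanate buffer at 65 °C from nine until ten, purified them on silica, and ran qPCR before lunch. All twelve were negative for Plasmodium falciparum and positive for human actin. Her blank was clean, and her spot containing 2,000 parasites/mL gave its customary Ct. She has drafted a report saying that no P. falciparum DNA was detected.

The samples spent the night dry and only one hour in hot buffer. Timing matters because overnight lysis in guanidine thiocyanate at 65 °C can wipe out a faint parasite signal while the human control grows stronger. Drying on a rack involves no such exposure, and she purified the lysates promptly. Her weak positive also amplified normally, which demonstrates parasite recovery in a way that actin cannot. The negatives stand, within the assay's detection limit, and she should send the report as written.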